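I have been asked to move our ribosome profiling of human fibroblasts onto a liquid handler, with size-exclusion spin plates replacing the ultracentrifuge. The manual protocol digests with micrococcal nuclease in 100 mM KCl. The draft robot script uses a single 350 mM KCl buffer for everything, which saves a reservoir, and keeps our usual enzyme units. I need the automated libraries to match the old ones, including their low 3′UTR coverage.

First I must restore 100 mM KCl in the digestion wells. I might have counted on extra salt to clean up 3′UTR reads, but those fragments resist salt and succumb to nuclease. At 350 mM their share should climb, while heavier digestion should lower it. If the single buffer must stay, I will retitrate the enzyme against gradient profiles and footprint lengths. Published experience is inconsistent, and spin plates may differ, so I will run one lysate at both salts and compare 3′UTR reads as a fraction of mRNA reads.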